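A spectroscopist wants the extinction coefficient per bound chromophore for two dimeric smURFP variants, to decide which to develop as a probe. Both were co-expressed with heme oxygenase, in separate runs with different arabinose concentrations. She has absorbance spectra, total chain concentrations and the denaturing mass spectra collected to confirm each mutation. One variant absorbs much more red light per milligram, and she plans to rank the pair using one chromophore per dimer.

Only chains carrying biliverdin absorb in the far red. For chain concentration C, loaded fraction f and path length l, Beer's law gives A = εfCl. Hence ε = A/(fCl).

Assuming one chromophore per dimer sets f to 0.5, so the apparent coefficient equals the true one multiplied by 2f. Yet f depends on expression level, and both sites can fill. Strong induction may load only about a fifth of chains, making ε less than half its true value. Weak induction may load most, inflating ε toward double. Identical chromophores could thus appear severalfold different.

Her mass spectra supply f. Denaturation separates the chains while covalent biliverdin stays attached, adding about 583 Da. She should sum across both forms' elution, deconvolute, and insert f = holo/(apo + holo) for each batch, where holo and apo are the loaded and empty intensities.

This assumes similar ionization, and the expected loadings are only rough guides. As a check, she can remake the poorly loaded variant with tenfold less arabinose. If f rises, A/C should rise proportionally while ε stays constant.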